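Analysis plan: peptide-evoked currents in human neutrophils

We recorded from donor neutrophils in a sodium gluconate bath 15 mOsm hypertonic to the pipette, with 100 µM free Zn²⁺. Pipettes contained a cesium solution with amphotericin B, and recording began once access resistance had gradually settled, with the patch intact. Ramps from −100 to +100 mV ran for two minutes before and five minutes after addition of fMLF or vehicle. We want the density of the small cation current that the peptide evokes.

Subtract each cell's mean baseline ramp from its ramps after the addition, and take the difference as the evoked current. Correct voltages for the junction potential, read the amplitudes at −80 and +80 mV, and divide by cell capacitance.

This subtraction would be unsafe after conventional break-in. Dialyzing a neutrophil activates an LRRC8A-dependent anion current even in a mildly hypertonic bath, and gluconate carries enough of it to mimic a slowly developing outward response. Such recordings need a blocker such as NPPB. Here, electrical access came through amphotericin pores, so the cells were not dialyzed in that way and the anion current stays essentially absent. The recordings can be analyzed as they are, with no blocker series or extra correction.

Apply the usual quality criteria, excluding cells with unstable seals or a sudden fall in access resistance that indicates rupture. Require a steady baseline, since the NADPH oxidase can activate spontaneously in this configuration. Average cells within each donor, then report the paired difference between fMLF and vehicle with its confidence interval.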